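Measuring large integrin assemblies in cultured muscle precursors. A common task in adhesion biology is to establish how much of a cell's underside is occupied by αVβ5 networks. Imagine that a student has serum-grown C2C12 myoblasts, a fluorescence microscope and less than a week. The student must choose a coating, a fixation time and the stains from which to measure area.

A quick vitronectin culture stained for clathrin could wrongly suggest that networks are absent or tiny. On that coating they appear by about ten days, so early fixation may miss them. Even when present, they are roughly four-fifths clathrin-free.

Fibrillar collagen I supports networks within one to three days. The coating probably explains the earlier appearance, though the timings come from unmatched conditions.

The student should therefore plate on collagen, fix after 72 hours and delineate the interconnected, vinculin-free structures marked by αV and stonin1, treating clathrin coverage inside them as a separate measurement.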